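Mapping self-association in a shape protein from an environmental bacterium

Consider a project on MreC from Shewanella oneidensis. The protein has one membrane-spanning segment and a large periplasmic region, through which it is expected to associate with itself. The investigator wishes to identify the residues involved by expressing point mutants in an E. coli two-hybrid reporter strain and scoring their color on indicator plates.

Choose the construct by experiment before screening. Full-length fusions preserve topology, but with E. coli MreC they remain strongly positive for some mutants whose domains lose signal when expressed alone in the cytoplasm. Whether the Shewanella protein does likewise must be determined with a pilot.

First confirm that truncation is reasonable. Retain the anchor if the helix drives association or if folding requires periplasmic disulfides or cofactors. Otherwise, prepare wild type and several likely interface mutants in two forms, the whole protein and the periplasmic domain without anchor or signal peptide. Take the boundaries from this protein's own topology. Fuse each form to T18 and T25, mutating both partners. Spot BTH101 co-transformants, including empty-vector controls, on selective LB supplemented with 40 µg/mL X-gal and 100 µM IPTG, and grow overnight at 30°C.

Plan the follow-up at the same time, since degradation or misfolding could also make a domain negative. Immunoblotting detects the former only. For an independent test, engineer one interface cysteine into a cysteine-free, full-length protein, as L108C serves in E. coli, and establish that each mutant still shows its phenotype. Expose cells to 200 µM bismaleimidoethane on ice for 15 minutes, add β-mercaptoethanol to 28 mM, and compare the dimer fraction with that of the cysteine-only parent. Poor crosslinking does not distinguish dissociation from altered shape.

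The pilot reveals whether the formats disagree, without explaining why, and that is enough to choose between them. If the wild-type domain is negative, turn to full-length crosslinking. If all mutants stay positive, test more. If the same mutants fail in both formats, keep the full-length fusions. If wild type works in both and some mutants fail only as domains, screen with the cytoplasmic domain, then blot and crosslink its negatives.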